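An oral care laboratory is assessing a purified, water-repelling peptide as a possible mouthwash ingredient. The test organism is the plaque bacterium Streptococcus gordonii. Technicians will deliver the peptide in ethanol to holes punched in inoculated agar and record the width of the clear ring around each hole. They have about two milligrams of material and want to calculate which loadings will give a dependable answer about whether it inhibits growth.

Spread loadings from 0.05 to 100 µg in equal volumes, then bracket both activity limits with twofold steps.

Diffusing concentration falls roughly as exp(−x²/4Dt), for distance x, diffusivity D and time t. Setting it equal to the inhibitory threshold makes squared ring width linear in log dose. Capping the source at saturation gives a plateau. Both predictions assume that extra peptide never reduces inhibition, yet hydrophobic peptide rings can disappear tenfold above their optimum. A high-dose blank therefore cannot exclude lower-dose activity. This exception is sparsely documented, and the series tests whether it applies here.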